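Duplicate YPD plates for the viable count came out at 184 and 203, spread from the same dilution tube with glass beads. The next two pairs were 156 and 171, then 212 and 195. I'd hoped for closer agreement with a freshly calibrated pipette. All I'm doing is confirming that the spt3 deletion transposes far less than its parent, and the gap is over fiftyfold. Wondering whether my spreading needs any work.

Your spreading is fine. At about 190 colonies per plate, random sampling alone gives a standard deviation of about 14 (the square root of the count), so duplicates will typically differ by around 15. Yours differ by 19, 15 and 17, and no pipette calibration can remove that scatter.

Average each pair and carry on. Each mean has a counting error of about 5%, which is negligible beside a fiftyfold gap. If the spt3 SC-His plates have only a few colonies, those limit the precision of the ratio, so give the raw counts and report the fold difference as approximate.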